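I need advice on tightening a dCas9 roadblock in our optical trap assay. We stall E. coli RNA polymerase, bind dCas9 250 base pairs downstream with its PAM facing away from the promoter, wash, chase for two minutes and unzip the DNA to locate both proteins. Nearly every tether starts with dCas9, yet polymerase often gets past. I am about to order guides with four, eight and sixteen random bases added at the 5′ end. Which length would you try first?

I would choose the extension by what it can pair with. Random bases will mostly dangle, and a dangling 5′ tail is expected to let more polymerase through. Your polymerase collapses the bubble from the PAM-distal side, and the tail probably helps the guide begin lifting off the DNA. High starting occupancy offers no protection against that.

Order three guides: your current one, one with a six- or seven-nucleotide inverted repeat that pairs with the displaced DNA strand, and one with an equally long noncomplementary tail. Expect roughly four in ten polymerases to pass the plain guide and about one in ten to pass the bridging guide. The tail penalty has little data behind it, so estimate it in a pilot. Resolving 40% from 60% takes about 100 collisions per guide, while 40% from 50% takes about 390.

Keep the two-minute chase and GreB level fixed across replicate chambers. Correct for empty tethers, inactive polymerase and spontaneous protein loss. Finally, confirm bridging by checking that the PAM-distal force dip disappears from most unzipping traces, and verify the ranking by bulk run-off.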